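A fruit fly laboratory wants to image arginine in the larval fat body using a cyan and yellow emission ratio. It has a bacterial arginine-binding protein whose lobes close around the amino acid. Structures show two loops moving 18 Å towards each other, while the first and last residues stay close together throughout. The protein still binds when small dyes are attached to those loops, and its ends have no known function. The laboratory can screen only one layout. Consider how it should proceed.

**1. Which layout should it choose, and why is the largest movement a poor guide?**

It should fuse the fluorescent proteins to the termini. Tolerance of dyes does not establish tolerance of two inserted protein domains, which may impair folding or closure. Also, in E = 1/[1 + (r/R0)^6], the separation r is not the only variable. R0^6 scales with the orientation factor κ², which lies between 0 and 4, so closely tethered fluorophores can report binding by turning. Terminal fusions may thus give more hits despite moving less. These explanations are unproven, and the designs have seldom been compared directly. Should the library fail, the next choice is insertion in exposed loops remote from the pocket.

**2. How should it build and screen the library?**

It should assemble donor–linker–intact binder–linker–acceptor with replaceable fluorophore cassettes. The key step is to combine all native and circularly permuted donors and acceptors, giving 25 pairs from five of each. Permutants present the chromophore at different angles, and there is no dependable rule for choosing among them.

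Each clone needs a full emission spectrum at low and high arginine. A hit shows donor and acceptor peaks changing reproducibly in opposite directions, and closure may either raise or lower FRET. Even a large intensity change is rejected without that pattern. The two linkers of each hit are then varied independently among three, five and seven residues, with rigid polyproline given low priority.

**3. What must be checked before a ratio is read as arginine concentration?**

Donor lifetime should shift reversibly with arginine, with efficiency calculated as E = 1 − τ(sensor)/τ(donor alone). The purified sensor must be titrated with arginine, with competitors such as lysine and ornithine, and with mixtures, because it may not retain its parent's selectivity. Finally, it needs recalibrating in fat body cells, where affinity may be weaker and the ratio change smaller.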